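Fluorescent reporters in yeast are meant to reveal which promoters respond to mating pheromone. However, pheromone can raise reporter protein per cell whichever promoter drives it, for unknown reasons, so even an unregulated gene looks induced.

In fly wings, the survival factors DIAP1 and bantam serve as gauges of the gene regulator Yorkie. Excess TOR growth signalling lowers both, possibly through a death-promoting response, without detectably inhibiting Yorkie. Each treatment moves the gauge by a separate route.

**Worked case**

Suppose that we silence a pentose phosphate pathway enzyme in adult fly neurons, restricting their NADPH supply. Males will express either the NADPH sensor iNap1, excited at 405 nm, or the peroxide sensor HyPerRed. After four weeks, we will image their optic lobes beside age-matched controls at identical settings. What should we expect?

These gauges also depend on broadly perturbed cells, which may alter them directly. Silencing takes the place of pheromone or TOR. Stress should lower iNap1 and raise HyPerRed, but both may fall together, like the Yorkie readouts, falsely suggesting less peroxide.

That direction comes from limited observation: lengthy knockdown can darken both sensors beyond ordinary ageing, with redox imbalance the suspected cause. Pilot several ages from day five, confirming in each genotype that both sensors exceed sensorless background and respond to added oxidant. Report dark brains as unmeasurable, and assess late damage by staining fixed brains for 4-hydroxynonenal, relative to N-cadherin.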